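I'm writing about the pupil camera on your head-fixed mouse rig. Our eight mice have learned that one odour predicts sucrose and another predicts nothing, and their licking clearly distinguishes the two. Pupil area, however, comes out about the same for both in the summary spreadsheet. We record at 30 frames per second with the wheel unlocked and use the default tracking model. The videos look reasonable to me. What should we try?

My best bet is that the summary hides the effect. Pupil responses take seconds, so a whole-trial average can wash them out. Plot each mouse's traces aligned to odour onset, subtracting the preceding second, with running speed and licking underneath. Then check these in order:

- If the traces separate briefly or late, fix the window. Try one second after odour onset until sucrose delivery. If sucrose arrives within two seconds, lengthen that to three or four, or omit it on 10 to 15% of trials.
- If pupil follows running, locomotion may be swamping the cue response. Compare stationary trials, or include speed and baseline size as covariates.
- If the pupil stays very large, it has little room to dilate. Add dim, steady visible light until it sits mid-range.
- If the traces jump or drop out during licking, the default model may be failing as the face moves. Overlay the fitted outline on the video, and if it slips, retrain on about 200 of your own frames.

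Thirty frames per second is plenty. If everything stays flat, give a few unexpected air puffs as a positive control. No dilation points to lighting, tracking or synchronisation. Clear dilation suggests that any odour difference really is small, and licking remains your evidence of learning.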